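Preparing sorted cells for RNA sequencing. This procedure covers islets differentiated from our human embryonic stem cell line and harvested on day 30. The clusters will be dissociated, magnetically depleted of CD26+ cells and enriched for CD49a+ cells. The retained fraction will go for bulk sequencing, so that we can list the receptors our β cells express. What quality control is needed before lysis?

1. Reserve unsorted and CD49a+ cells for microscopy. In one embryonic line and protocol, δ cells follow β cells through this sort and can form about a sixth of the product. Results differ between labs, so we measure our own share.
2. Stain both aliquots for insulin, somatostatin and nuclei. This choice matters most. The δ cells lack insulin, and pairing insulin with glucagon or SLC18A1 leaves them unidentified while their RNA enters the library.
3. Include a control without primary antibodies, so that you can recognize background.
4. Count somatostatin-only cells among several hundred nuclei. Examine clumps closely, because touching δ and β cells can look like one cell with both hormones.
5. Compare the aliquots. If neither has somatostatin-positive cells, verify the stain. If they are evident before sorting but rare afterwards, keep the routine panel.
6. If δ cells are numerous enough to affect the receptor list, record their percentage and label the library β-enriched. Co-stain each key receptor with insulin and with somatostatin before listing it as a β-cell receptor.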